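How long should an experiment run before "no" counts as an answer? In thick, cool slices of spinal cord, the drug ZD7288 can take about ninety minutes to shut off its target current, probably partly because it reaches buried cells slowly. Timings from thinner, warmer slices make those cells seem unaffected.

Biochemists face a similar wait with proteins that separate into liquid droplets. A weakened variant may take half a day, probably because the first droplets form reluctantly, and an early inspection labels it incapable. The mechanisms differ, but both verdicts come before the slow case has had its chance.

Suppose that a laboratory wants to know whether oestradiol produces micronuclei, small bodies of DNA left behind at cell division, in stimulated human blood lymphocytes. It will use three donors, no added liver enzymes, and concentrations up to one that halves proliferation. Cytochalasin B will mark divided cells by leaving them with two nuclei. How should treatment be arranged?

Here too the subjects are slowed, so a conventional cutoff could pass off delay as failure. The inhibited lymphocytes resemble the weakened protein, and a routine one-day treatment resembles the hurried drug application. The likely error is a false all-clear.

In TK6, a human lymphoblastoid line, 24 hours of oestradiol can miss micronuclei that 48 hours reveals, even with toxic doses and drug-free recovery. The cells probably must divide while exposed. For blood lymphocytes this is only a suspicion, which a direct comparison should settle. Beside the standard short and one-day treatments, include a 48-hour exposure, followed by washing and about 23 hours in cytochalasin B. Give each schedule its own controls and toxicity range, and require valid negatives from all before declaring no effect.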